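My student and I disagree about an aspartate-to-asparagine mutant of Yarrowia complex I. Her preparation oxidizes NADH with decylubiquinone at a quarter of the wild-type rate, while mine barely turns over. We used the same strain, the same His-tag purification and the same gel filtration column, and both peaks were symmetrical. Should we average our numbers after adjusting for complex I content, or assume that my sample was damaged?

Do neither until you have tried deamino-NADH. Your samples may simply contain different amounts of NDH2, a second NADH dehydrogenase that can survive both purification steps and mimic active, piericidin-resistant complex I. It makes almost no use of deamino-NADH.

Test both samples and wild type with each donor at 200 µM, with and without 1 µM piericidin A. If her extra activity resists piericidin and requires ordinary NADH, NDH2 is the likely source. Trust the deamino-NADH rates, and adjust for content only if they clearly exceed inhibited wild type. Otherwise you would be rescaling background.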